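A one-week harvest would suggest that mouse granulocyte-monocyte progenitors, a class of marrow cell, hardly make the immune sentinels called dendritic cells. Their output actually peaks after the second week, probably because they pass through several intermediate stages.

Cancer lines can likewise seem resistant to an inhibitor of the enzyme MTAP on day six, yet prove highly sensitive by day twelve, possibly because extra enzyme protects them at first. Both schedules suit the quick and write off the slow.

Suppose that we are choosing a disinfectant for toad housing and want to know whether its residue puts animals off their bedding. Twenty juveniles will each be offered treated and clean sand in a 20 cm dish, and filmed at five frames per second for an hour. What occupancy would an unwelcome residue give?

This judges a lasting preference by one early deadline, when unfinished responses look like absent ones. The hour corresponds to the early harvest, and choosing a resting place to maturation. An unwelcome residue might therefore score near 50% and be approved.

Disinfectants need checking, but pesticides that toads clearly avoid over a day can give just that result. Extra frames cannot replace extra hours.

1. Record for 24 hours, with infrared in darkness.
2. Score every 15 minutes, excluding a 2.5 cm boundary strip.
3. Confirm visits to both sides, and extend the test if cumulative occupancy is still drifting.
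4. Log any one-hour null as inconclusive, however narrow its confidence interval.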